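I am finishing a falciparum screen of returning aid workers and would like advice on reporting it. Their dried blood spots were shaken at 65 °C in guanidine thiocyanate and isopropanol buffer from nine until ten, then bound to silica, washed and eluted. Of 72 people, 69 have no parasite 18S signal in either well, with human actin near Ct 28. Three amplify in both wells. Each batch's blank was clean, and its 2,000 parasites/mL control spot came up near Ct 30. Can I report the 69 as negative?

Yes, report them as having no P. falciparum DNA detected.

A good actin result can mislead when spots have spent the night in hot guanidine thiocyanate. Under those conditions, scarce parasite DNA can disappear from the assay while human DNA recovery gets better. Your lysis lasted one hour and went straight into purification, so that concern does not arise. Your weak control spots agree, since they went through the same extraction and amplified where they should. There is no need to extract everything again or to compare incubation times.

Finish the analysis in the normal way.

1. Look over the amplification curves and confirm that the baseline and threshold settings are consistent across plates. Check that the no-template wells are flat.
2. Compare each person's actin Ct with your laboratory's acceptance range. Repeat a sample only if it falls outside that range, which could indicate too little blood or inhibition.
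3. Record each acceptable sample with two negative 18S wells as not detected. Give the assay's validated detection limit, because a small spot cannot exclude an infection below that level.
4. Confirm that the three reactive samples have properly shaped curves within your cutoff. Report them as detected, and pass them promptly to the responsible clinician under your usual confirmation procedure.
5. Summarise the screen as 3 positive out of 72, or about 4%, with a binomial confidence interval if you are presenting it as a prevalence.
6. File the lysis times and control values with the results, and store the unused spots with desiccant.

The report should make clear that the assay covers falciparum only, and that anyone who develops a fever still needs prompt testing for malaria. Keep the same extraction schedule and controls for your next group.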